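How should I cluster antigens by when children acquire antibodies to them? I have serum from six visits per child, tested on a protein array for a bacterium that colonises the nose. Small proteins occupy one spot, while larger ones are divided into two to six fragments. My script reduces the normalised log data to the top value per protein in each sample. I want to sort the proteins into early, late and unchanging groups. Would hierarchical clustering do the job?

Fragments of one protein can follow different time courses, with one already at a plateau or the assay's ceiling while the others are still rising. Your script would send that protein to the unchanging group under any clustering algorithm. Finding the same top fragment at every visit would not reveal the mistake.

Before clustering, correlate each pair of a protein's fragments across visits within each child. Average these Pearson coefficients over pairs and children, and flag bright proteins that do no better than unreactive ones. Plot their fragments by age and look for saturated raw readings. This masking has only limited documentation, so confirm that you have it.

Where a flat leader hides movement, use (x₁ + … + xₖ)/k, the mean log signal of all k fragments, leader included. Keep that set fixed across visits. Single spots keep their values, and a lone unsaturated responder can keep its maximum.

Then run hierarchical clustering on the trajectories. Examine the unchanging group fragment by fragment, since averaging only reduces masking, and report regions separately where their timing differs.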